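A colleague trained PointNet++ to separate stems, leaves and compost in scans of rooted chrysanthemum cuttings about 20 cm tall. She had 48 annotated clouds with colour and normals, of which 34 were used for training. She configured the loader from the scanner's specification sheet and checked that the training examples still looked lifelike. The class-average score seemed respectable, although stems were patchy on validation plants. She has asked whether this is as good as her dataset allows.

It is too early to conclude that, because her coordinate jitter may be at least ten times too weak. Lifelike noise probably lets a network memorise the layouts of 34 plants. Noise that obliterates organ shapes, roughly 8-22 mm on these cuttings, may push it towards colour and normals, and can be worth around fifteen points of stem F1. I recommend the following rerun.

1. Divide the remaining plants into validation and untouched test sets. Rescale all plants to a height of one and compute normals before adding noise.
2. At each training load, give every coordinate its own Gaussian displacement with standard deviation σ. Turn clipping off. Preserve colours, normals, labels and evaluation clouds.
3. Compare σ = 0, 0.02, 0.04, 0.08 and 0.12, however ruined the examples look. Extend the range if validation scores are still rising, then settle within the plateau. This step matters most.
4. Judge by stem F1 across several seeds, since the class average hides much of the change. Regard differences of 0.02-0.03 as ties, and check that held-out loss no longer climbs.
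5. Also test fresh point subsampling for every batch and rotation about the vertical. Expect less from shifting, tilting or scaling whole plants.
6. If leaves are individually labelled, try turning each by up to 135° about the vertical through its base. Try exchanging about half the leaves between plants of one cultivar, matching their order on the stem and aligning base and direction. Compare anything that resamples with resampling alone.
7. Confirm the final recipe on the test plants.

The evidence behind this advice is slim, and the mechanism is untested. Gains may shrink with combined augmentations, early stopping or more plants. Strong jitter might also do harm if she uses coordinates alone or recomputes normals afterwards, so the small values should stay in her search.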